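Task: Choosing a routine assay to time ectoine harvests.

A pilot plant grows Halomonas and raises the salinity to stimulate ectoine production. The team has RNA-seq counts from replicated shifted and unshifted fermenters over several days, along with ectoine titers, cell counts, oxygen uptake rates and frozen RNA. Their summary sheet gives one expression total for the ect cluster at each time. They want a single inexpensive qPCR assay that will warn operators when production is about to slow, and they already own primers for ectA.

Transcript counts for genes in one operon can fall, rise or stay level under the same stress. A cluster total can cancel opposing changes or mostly reflect the most abundant transcript, and ectA may represent only itself. A harvest rule based on either could signal at the wrong time. The evidence for such divergence is narrow and does not establish its frequency, so let your own runs decide.

Procedure:

1. List all cluster members and their roles, including any for precursor supply, product modification or regulation.

2. Replace the total with normalized counts for each gene. This matters most, because every later choice depends on it.

3. Plot each gene's log2 fold change, shifted over unshifted, against time with confidence intervals.

4. Add ectoine per cell and oxygen uptake from the same samples. Allow for transcripts moving first, and look at what precedes the slowdown in accumulation.

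5. Assay each gene by qPCR from the frozen RNA. Take ΔCq as target Cq minus mean reference Cq. With efficiency near 100%, unshifted minus shifted ΔCq gives the log2 fold change.

6. Model ΔCq using gene, salinity, time and all interactions, with random effects for fermenter and RNA sample. Terms involving both gene and salinity test for divergence. One significant gene beside a nonsignificant one does not establish it.

7. For any pair that disagrees, check whether their Cq gap changes with salinity, since reference error cancels in that gap. Verify unexpected behavior with a second amplicon.

Decision: If ectA tracks the other genes throughout, use your existing primers for this strain and salt shift. If the genes separate, select those that anticipate the product, test them on fresh runs, and label the readout by gene name. Recheck whenever the strain or treatment changes.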